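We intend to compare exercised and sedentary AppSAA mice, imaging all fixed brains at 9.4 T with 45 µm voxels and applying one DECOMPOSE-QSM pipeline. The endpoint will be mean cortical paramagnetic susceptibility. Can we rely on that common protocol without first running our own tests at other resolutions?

Yes, for comparing that endpoint. The pipeline works on voxel-sized samples of signal, so write each estimate as M = T + b(v, s), where T is the tissue value and bias b depends on voxel width v and structure s.

In such cortex, downsampling and reprocessing raises M while lowering diamagnetic magnitude. Subtracting groups gives

ΔM = ΔT + b(v₁, s₁) − b(v₂, s₂).

Unequal widths can thus make identical tissue differ. Equal widths remove that mismatch, though any bias varying with plaque size or load remains. Proceed without cross-resolution adjustment, and report the result as paramagnetic susceptibility at 45 µm.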